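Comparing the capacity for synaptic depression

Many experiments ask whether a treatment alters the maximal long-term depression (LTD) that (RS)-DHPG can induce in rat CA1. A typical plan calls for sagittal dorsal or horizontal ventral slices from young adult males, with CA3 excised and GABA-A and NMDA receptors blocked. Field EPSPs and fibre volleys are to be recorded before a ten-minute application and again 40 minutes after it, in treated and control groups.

Capacity is measured from the plateau of a concentration–response curve. The conventional 100 µM serves well for simply inducing LTD, but reaches only about half the maximum in these preparations. Used alone, it understates capacity and mixes group differences in capacity with differences in drug sensitivity.

Allocate separate slices, matched for origin and cutting method, to drug-free saline or to 10, 30, 100, 300 or 1,000 µM DHPG. Include 3 mM for dorsal tissue, whose EC50 is near 120 µM, against about 70 µM ventrally. Solutions should be made fresh in saline and their pH checked.

At both recording times, stimulate from one to ten times threshold and find the gradient of field EPSP slope against volley amplitude. Divide the later gradient by the earlier, subtract the result from one, and multiply by 100 to obtain percentage LTD.

High concentrations require two controls: volleys must stay constant, and combined mGlu1 and mGlu5 antagonism must prevent LTD. Failure of either at 1 mM calls for retesting at 300 µM. Finally, establish that the two uppermost concentrations agree, fit a variable-slope curve to each group, and test the maxima and EC50s as separate outcomes.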